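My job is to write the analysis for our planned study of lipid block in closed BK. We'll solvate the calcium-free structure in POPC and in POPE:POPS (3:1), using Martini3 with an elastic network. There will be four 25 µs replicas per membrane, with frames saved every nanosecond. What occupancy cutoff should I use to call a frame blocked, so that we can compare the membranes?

A cutoff assumes that the trajectories can visit both of the states it separates. Ours come from a model braced in one conformation. When a simulation can't make the relevant transition, it's tempting to lower the threshold until small fluctuations count as events.

Atomistic block involves 20 or more heavy atoms of lipid tail, or about five beads, in a pore that has lost its water. Our pore may never dry, possibly because the network stops the lining from rearranging. I'd then see two or three beads, mainly headgroups. A cutoff fitted to those would suggest that POPE:POPS protects against block, although that advantage can disappear once the cavity is dry and much more lipid enters. Support for this is slim, so I need to measure hydration with our own network.

Before choosing a number, I'll request matching dry runs for both membranes. That means removing cavity water and keeping it out with a water-only repulsive sphere of roughly 1.1 nm radius, with weak backbone restraints in wet and dry runs alike. My script will count water, headgroups, tails and distinct lipids in a cylinder of 1 nm radius, reaching 2 nm from the innermost filter residue toward the cytoplasm. I'll multiply tail beads by four to check them against atomistic block, and compare membranes only within each hydration condition.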